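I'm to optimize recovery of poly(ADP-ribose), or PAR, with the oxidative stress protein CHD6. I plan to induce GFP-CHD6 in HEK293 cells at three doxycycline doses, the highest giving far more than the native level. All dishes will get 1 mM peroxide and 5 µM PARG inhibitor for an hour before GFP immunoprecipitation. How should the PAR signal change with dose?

More bait ought to catch more, provided that the ligand pool stays fixed. But this bait helps set the size of the pool, and turning up a protein that curbs its partner's production can defeat the purpose. My top dose will probably give plenty of GFP and hardly any PAR, which I could misread as evidence against binding. I can't predict the intermediate doses.

Abundant CHD6 suppresses PAR formation after peroxide, with or without help from a PARG inhibitor to preserve what remains. I'll therefore blot total PAR at each dose against induced GFP-only cells before precipitating anything. If induction fails, I'll use the high dose purely to make protein, omit peroxide, and mix 2 mg of extract with 5 µL of biotin-PAR beads for two cold hours. My readout will be GFP, controlled with biotin-only beads, GFP alone and GFP-CHD4.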